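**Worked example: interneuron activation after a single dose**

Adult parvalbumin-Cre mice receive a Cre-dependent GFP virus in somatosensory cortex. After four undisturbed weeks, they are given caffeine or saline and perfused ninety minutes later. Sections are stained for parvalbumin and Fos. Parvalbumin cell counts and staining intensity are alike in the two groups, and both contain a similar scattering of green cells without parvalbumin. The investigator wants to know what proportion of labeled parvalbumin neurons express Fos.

A hasty tally of every green cell would attribute Fos to parvalbumin neurons even where that identity is unconfirmed. The usual remedy is to restrict the analysis to cells that stain for the marker.

That restriction misleads when a treatment has recently suppressed the gene driving Cre. Affected neurons may then retain enough Cre to activate a virus, and excluding them removes the very cells that responded. Such experiments call for Cre staining in treated animals at the injection age.

Here, however, parvalbumin counts and intensity are unchanged. Caffeine has not suppressed the marker, so there is no treatment-induced population to recover. The scattered cells can be read as ordinary background from imperfect specificity or detection.

Proceed in the standard way. For each mouse, divide the number of cells positive for GFP, parvalbumin and Fos by the number positive for GFP and parvalbumin. Compare groups with the animal as the unit. Report specificity as the fraction of green cells containing parvalbumin, and check the viral batch for leak in Cre-negative mice.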